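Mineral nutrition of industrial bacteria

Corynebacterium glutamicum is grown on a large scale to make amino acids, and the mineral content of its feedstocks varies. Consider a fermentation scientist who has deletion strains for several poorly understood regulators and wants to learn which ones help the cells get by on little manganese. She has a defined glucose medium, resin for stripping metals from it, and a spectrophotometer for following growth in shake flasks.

Withhold iron and zinc together with manganese, beginning with the seed culture, and then restore the metals one at a time. Dropping a single nutrient seems the cleaner experiment, but it assumes that the others cannot compensate. Iron at just 1 µM can erase the growth defect of a strain that copes badly with manganese scarcity. Many enzymes accept either metal, which offers a plausible but unproven explanation. The effect is known from a single staphylococcal gene and must be checked in each new organism.

Keep magnesium and calcium in the stripped medium. Compare this base with flasks given 1 µM manganese, iron or zinc, and with a flask given all three. Should wild type scarcely grow, add only enough metal to make growth measurable.

While cultures are still growing, express each mutant's blank-corrected density as a fraction of wild type's. A candidate scores below one in the base and improves with manganese, whether or not iron also works.

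Triple depletion cannot itself identify the responsible metal. Test that separately by deleting the candidate in a strain without manganese importers and looking for a larger disadvantage relative to that parent.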